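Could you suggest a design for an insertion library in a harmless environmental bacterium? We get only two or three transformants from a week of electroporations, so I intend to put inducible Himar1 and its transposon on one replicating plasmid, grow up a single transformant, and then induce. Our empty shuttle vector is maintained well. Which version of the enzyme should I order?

Order the most active version your host can carry throughout library production. Switches leak, and early transposition can destroy the donor or kill cells before you induce.

If brief expansion on a temperature-sensitive plasmid is enough, try hyperactive C9 (Q131R plus E137K). If those transformants fail or dwindle, use E137K alone under both an inducible promoter and a riboswitch, which is also the starting design for Chlamydia. Induce more cells to offset its lower activity.

Tolerance varies by host, so first passage under selection beside empty vector for the full production period.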